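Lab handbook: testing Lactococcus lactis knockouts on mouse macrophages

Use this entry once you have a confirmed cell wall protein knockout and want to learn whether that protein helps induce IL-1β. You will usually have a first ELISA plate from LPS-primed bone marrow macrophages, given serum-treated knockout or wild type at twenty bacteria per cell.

1. Assay both strains opsonized and unopsonized, because serum coating can favor one strain's ingestion and can also lower IL-1β.
2. Allow 30 minutes of uptake, kill outside bacteria with antibiotics, wash, lyse, and plate. Despite equal input, extra ingested knockout can disguise weaker induction.
3. Measure IL-1β with and without cytochalasin D in all four groups, confirming the block by plating, because release does not always require ingestion.
4. Suspect masking when equal release accompanies extra internal knockout and blocking reduces release. If blocking leaves release unchanged, uptake is not your explanation.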